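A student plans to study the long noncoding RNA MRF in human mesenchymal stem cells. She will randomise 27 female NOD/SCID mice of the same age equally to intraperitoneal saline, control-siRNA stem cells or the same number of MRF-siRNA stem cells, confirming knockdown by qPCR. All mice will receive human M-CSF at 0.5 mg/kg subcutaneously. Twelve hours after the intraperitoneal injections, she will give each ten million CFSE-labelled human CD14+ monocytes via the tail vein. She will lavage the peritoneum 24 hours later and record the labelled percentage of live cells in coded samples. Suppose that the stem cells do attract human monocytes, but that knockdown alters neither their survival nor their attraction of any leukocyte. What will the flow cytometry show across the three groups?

Her readout depends both on how many labelled monocytes reach the peritoneum and on how many other live cells wash out with them.

Tail vein delivery and trapping in lung, liver and spleen will vary between mice. To create a false group difference, though, that variation would have to track treatment. With equal monocyte doses, equal M-CSF and nine randomised mice per group, it should mainly add scatter.

The denominator also deserves thought, because the stem cells and any mouse leukocytes they recruit add unlabelled events. This cannot separate the two stem cell groups, since cell dose, survival and attraction of every leukocyte are the same. It could narrow their advantage over saline, but would erase it only if total cells rose by as large a factor as labelled monocytes. That is less likely, because a quiet peritoneum already holds many resident cells while admitting very few circulating human monocytes. Counting beads would let her check this.

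She should see a low CFSE-positive percentage with saline and higher, approximately equal percentages with control-siRNA and MRF-siRNA stem cells, although all may be small. Successful knockdown by qPCR will be accompanied by no systematic difference in recruitment.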